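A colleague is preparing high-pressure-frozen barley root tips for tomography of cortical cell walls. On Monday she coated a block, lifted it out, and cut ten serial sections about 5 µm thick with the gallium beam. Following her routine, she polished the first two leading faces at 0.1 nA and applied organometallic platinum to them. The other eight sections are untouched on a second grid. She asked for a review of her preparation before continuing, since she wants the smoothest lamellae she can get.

The routine lacks a protective cap on the section tops before polishing. Cutting created surfaces that the block's coating never reached, and her polishing beam entered through them. Their irregularities probably etched grooves into the faces. Platinum follows such grooves and develops gaps, from which thickness streaks, known as curtains, extend during thinning. Her low current is not enough to stop this.

For the remaining sections, she should first confirm firm attachment. Then comes the decisive change: with the grid perpendicular to the gas injector, she should deposit organometallic platinum onto the tops for about 20 seconds.

She can then turn the grid perpendicular to the ion beam and polish each face through its cap, using a cleaning cross-section at 30 kV, 1 nA and a depth setting of about 4 µm. She should look at each face afterward. Grooving calls for a check of the cap before any reduction in current. Smooth faces then receive about 60 seconds of platinum at the milling angle, roughly 10°.

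Thinning proceeds at 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm. The last pass uses 50 pA to reach 150–200 nm, with 0.4–0.8° of overtilt to even out the rear.

These are starting values. She should use one section to find deposition times that leave the cap present after polishing and a thin front coat present after thinning.

The benefit has not been quantified, its mechanism is inferred, and other laboratories have had mixed outcomes. She should therefore judge it herself by cryo-TEM, alongside lamellae from her first two sections. Success means a continuous platinum band without voids and with little curtaining, whereas streaks arising at gaps implicate face preparation or coating. None of this will rescue poorly vitrified roots.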